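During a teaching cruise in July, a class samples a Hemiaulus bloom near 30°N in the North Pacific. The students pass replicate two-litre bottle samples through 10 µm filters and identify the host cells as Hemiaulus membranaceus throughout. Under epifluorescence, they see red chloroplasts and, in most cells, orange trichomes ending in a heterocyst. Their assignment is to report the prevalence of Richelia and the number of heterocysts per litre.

Question 1. Can the class take both quantities directly from the filters?

Yes. Filters become misleading in blooms of H. hauckii in this region, where Richelia can fluoresce only red and be lost among the chloroplasts and the optical interference of the membrane. That situation requires scoring live, lightly crushed cells on glass and combining the result with bottle counts of hosts. The class, however, has H. membranaceus, whose symbionts appear orange on filters, just as the students observe. The shared genus, season and latitude are no reason to add net tows and crushing.

Question 2. How should the students count and calculate?

They should first record the volume filtered, then scan either the whole filter or a known fraction of its filtering area. For each host, they should note whether it contains a trichome with a terminal heterocyst and how many heterocysts are present. Cells that are covered or otherwise unreadable belong in a separate tally.

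Prevalence is the number of positive hosts divided by the number scored. Heterocysts per litre is the heterocyst count divided by the product of the litres filtered and the fraction scanned. A student who scans a quarter of one of these filters has examined the equivalent of half a litre, and so divides by 0.5. The class should repeat the calculation for each bottle and report the mean and the variation among bottles, since neighbouring cells in a chain are not independent samples.

Question 3. What can the report conclude?

It can state the prevalence and abundance of Richelia in H. membranaceus at the places and depths sampled, with no correction for hidden symbionts. It should name the host species, because the reliability of these counts would not carry over to a later station full of apparently empty H. hauckii. It cannot give a nitrogen fixation rate, which would require a separate measurement.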